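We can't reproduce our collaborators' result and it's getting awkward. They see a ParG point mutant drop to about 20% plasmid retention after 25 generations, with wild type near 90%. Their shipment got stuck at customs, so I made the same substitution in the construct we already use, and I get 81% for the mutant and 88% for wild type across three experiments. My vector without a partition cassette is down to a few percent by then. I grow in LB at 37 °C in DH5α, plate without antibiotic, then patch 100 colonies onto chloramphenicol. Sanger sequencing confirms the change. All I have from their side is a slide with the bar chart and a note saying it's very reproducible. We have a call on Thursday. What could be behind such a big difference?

My best bet is that the two constructs differ, and you're both right. You remade the substitution in your own plasmid, and a different replicon, parFG expression level or centromere site can make a partial defect mild in one setting and severe in another. Ask too whether they supply parFG from a separate plasmid. In mini-F, that can expose defects that barely show with the genes beside their centromere, though ParG may behave differently. Your assay looks sound, since the empty vector is lost and wild type is retained.

Next come host and growth conditions, because another strain, minimal medium or a lower temperature can change copy number and the demands on partition. After that, I'd suspect a second mutation in their clone, or different residue numbering. It's also possible that your mutant backbone picked up something stabilizing outside the Sanger read.

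Before Thursday, send your mutant and wild type for whole-plasmid sequencing. Ask for their full sequences, strain, medium, temperature, generation calculation, scoring method and raw counts, including the empty vector. If they score on antibiotic directly, poor plating could also exaggerate loss.

On the call, lead with your matching wild-type numbers and propose testing both plasmid pairs in both labs. If the defect follows the DNA, it's the construct, and if it follows the lab, swap hosts and then media. Properly declared DNA on filter paper usually ships more easily than strains, and failing that, you can have their cassette synthesized and rebuild their plasmid locally.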